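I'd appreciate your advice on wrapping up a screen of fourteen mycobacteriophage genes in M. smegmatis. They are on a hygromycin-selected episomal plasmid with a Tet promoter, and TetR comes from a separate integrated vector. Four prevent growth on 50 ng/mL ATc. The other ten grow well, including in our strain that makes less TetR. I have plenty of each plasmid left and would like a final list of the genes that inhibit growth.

Use that DNA to transform M. smegmatis with no TetR at all. Even a reduced supply of repressor can restrain the promoter in ATc, so some of your ten may never have reached an inhibitory protein level. Failure to obtain colonies will be your readout.

First, electroporate equal amounts of all fourteen into one batch of cells, with empty vector and no-DNA controls. One of your four hits can serve as the known inhibitor. In parallel, verify that each preparation gives normal yields in uninduced TetR cells.

Next, plate dilutions on hygromycin and express colonies per microgram as a fraction of empty vector's in that host. Inhibitors should land around a thousandth or lower, but a tenth is weak evidence. Draw the line near 0.01 initially and refine it with independent repeats.

Finally, list every gene reproducibly positive by either route, marking those found only by transformation. How often induction misses genes is poorly established, so you may gain several or none. For those that transform and grow normally, sequence promoter and insert from the repressor-free colonies, then report them as non-inhibitory at the expression achieved.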